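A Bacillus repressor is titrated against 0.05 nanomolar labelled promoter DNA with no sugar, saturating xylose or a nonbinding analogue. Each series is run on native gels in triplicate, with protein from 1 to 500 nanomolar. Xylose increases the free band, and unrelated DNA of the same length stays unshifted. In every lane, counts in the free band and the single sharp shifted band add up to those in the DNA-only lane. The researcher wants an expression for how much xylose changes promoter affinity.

Begin by accounting for the probe, because this determines what the free band measures. Divide every signal by the total in the DNA-only lane. With equal input,

1 = F + C + W + S + M,

where the terms are free probe, discrete complex, well signal, smear and missing material.

The usual calculation takes 1 − F as the bound fraction. That fails when protein and DNA precipitate, since 1 − F then includes W and M. A ligand that prevents precipitation would raise F without necessarily changing affinity.

Here, however, the two bands contain all the input in every lane. Thus F + C = 1, the other terms are negligible, and every gain in free probe is a loss of soluble complex. The unshifted unrelated DNA also supports specific binding. The ordinary analysis applies, with no need for extra solubility experiments.

For one binding site at equilibrium,

Kd = [free protein][free DNA]/[complex].

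Even the lowest protein concentration is twenty times that of the probe, so free protein is approximately total protein, P. Substituting the fractions gives

Kd = P × F/(1 − F).

Rearranging gives the curve to fit:

1 − F = P/(Kd + P).

Apply it as follows.

1. Subtract background and calculate 1 − F for each lane.
2. Fit that fraction against P separately for each replicate and condition, checking that the curve describes the points.
3. Confirm that each series passes half saturation. If the xylose series does not, report its Kd as a lower bound.
4. Calculate R = Kd(xylose)/Kd(no sugar), and the corresponding ratio for the analogue.
5. Estimate the uncertainty of both ratios from the replicates.

If R exceeds both 1 and the analogue's ratio by clearly more than that uncertainty, report that xylose weakens promoter binding R-fold under these assay conditions.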